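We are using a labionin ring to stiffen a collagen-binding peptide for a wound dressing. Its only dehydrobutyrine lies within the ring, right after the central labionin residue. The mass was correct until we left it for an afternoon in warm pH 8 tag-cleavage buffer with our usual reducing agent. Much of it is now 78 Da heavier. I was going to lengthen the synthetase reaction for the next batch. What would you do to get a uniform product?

Check whether your reducing agent is β-mercaptoethanol, which adds 78.01 Da to dehydro residues. More synthetase time may achieve nothing, because the finished product could be what reacts. Forming labionin can turn an otherwise sluggish dehydrobutyrine at that position into a good thiol acceptor, probably because ring distortion outweighs crowding by the quaternary carbon.

Start with material that has never met the buffer. Confirm closure by the absence of a +57.02 Da iodoacetamide adduct and by suppressed fragmentation within the ring. Then hydrolyze, derivatize and use LC-MS to exclude lanthionine plus dehydroalanine.

Next, hold 10 µM peptide at 37 °C with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0. Estimate conversion as adduct/(adduct + unreacted) after one and five hours. An activated site should give a single adduct, with roughly half the parent gone every two hours. Evidence beyond one scaffold is lacking, so your rate may differ.

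If verified material behaves this way, keep your cyclization protocol and cleave the tag without thiol, checking the mass again afterward.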